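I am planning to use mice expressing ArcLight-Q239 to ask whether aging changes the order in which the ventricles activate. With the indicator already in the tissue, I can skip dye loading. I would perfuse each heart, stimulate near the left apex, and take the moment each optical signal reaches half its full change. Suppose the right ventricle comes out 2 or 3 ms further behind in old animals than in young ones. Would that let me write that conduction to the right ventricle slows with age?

It would not be enough, because upstroke shape can produce an apparent delay of that size. In mouse hearts paced from the left ventricle and recorded with di-8-ANEPPS through contact fibers, right ventricular signals often have a quick rise followed by a slow climb. The climb enlarges the total amplitude, so the halfway point arrives later. Those sites read about 2 ms behind electrodes on average.

With that dye, derivative timing roughly halves the error. With ArcLight-Q239, up to 3 ms of lag remains even after derivative timing. That could cover my entire effect, and I cannot assume it cancels between age groups. Electrodes are therefore the most important addition to my plan.

First, I will sample fast and look at the individual upstrokes, marking any with two phases. A slow indicator can blur the phases together, so a smooth ArcLight trace will not clear a site. To see the shapes properly, I will also record from indicator-free littermates of both ages, using di-8-ANEPPS at 10 kHz.

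Second, I will orient every trace so that depolarization points upward, calculate its Savitzky–Golay derivative, and take the time of the peak. I will do this at all sites, keeping the filter settings the same across ages.

Third, I will subtract each derivative time from its half-amplitude time. If a gap appears only at the marked sites, that share of the delay belongs to my timing rule. I will not take a fixed 2 or 3 ms off anything, since those figures only indicate scale.

Fourth, I will record unipolar electrograms at the same left and right ventricular sites and time the steepest downstroke of each. That gives me an electrical delay for every heart, which I can compare between ages.

I will report both optical timings, and claim that age delays right ventricular activation only if the electrical delay is also longer in the old hearts.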